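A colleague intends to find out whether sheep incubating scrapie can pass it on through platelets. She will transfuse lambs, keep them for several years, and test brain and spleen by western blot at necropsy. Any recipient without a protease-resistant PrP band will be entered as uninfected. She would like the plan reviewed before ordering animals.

Blotting brain and spleen is the customary endpoint, but it assumes that every transmission leaves a band there. In mice and macaques transfused with vCJD blood, more than half of neurologically ill recipients have none, and at least some of those harbour prions. Whether scrapie in sheep behaves similarly is not established, so she should check within this flock.

She needs lambs of the same age given uninfected sheep platelets, and regular neurological examinations for both groups. Every necropsy, including those of healthy survivors, should yield fixed and frozen spleen, brain with brainstem, and cervical, thoracic and lumbar cord with dorsal roots. PrP immunohistochemistry, checked against positive and aged negative cord, can reveal purely spinal deposits. Blinded scoring of brain and cord lesions is also necessary, because staining can be negative too.

Unexplained signs or lesions should be listed as suspected disease, investigated for other causes and, in some cases, bioassayed. I would approve the plan with these additions and with rates shown both including and excluding spinal-only, symptom-free and suspected cases.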